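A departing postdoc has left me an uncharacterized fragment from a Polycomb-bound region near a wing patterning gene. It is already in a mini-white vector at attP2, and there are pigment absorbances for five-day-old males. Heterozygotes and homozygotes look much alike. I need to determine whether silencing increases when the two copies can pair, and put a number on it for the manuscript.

Similar eyes don't mean nothing is happening, because a second copy ought to add pigment. But how much? Assuming a doubling would give me twofold silencing. Yet mini-white by itself can gain far more at some landing sites, and if it gained sevenfold here, the answer would be sevenfold. Little replicated evidence exists to guide a guess. My number depends on a control I don't yet have.

First, then, I need the same vector without the fragment at attP2. I'll raise it alongside the test stock and collect five-day-old heterozygous and homozygous males from each. Every replicate extraction gets 30 to 50 heads to keep pale samples measurable.

Next come the two repression indices, control pigment over test pigment for each zygosity. Above 1 means the fragment represses, and below 1 means it activates.

Then I can score pairing-sensitive silencing as (test heterozygote / test homozygote) / (control heterozygote / control homozygote). All four measurements contribute to the error bar, and I'll be wary of any near background. I'll call it positive only if it is clearly above 1. The manuscript gets the four pigment values and both indices too, so readers can see which zygosity drives the result. If I can't obtain the control, it gets pigment values with no score, since a random insertion is no substitute.

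To attribute the effect to Polycomb, I'll move both reporters into a Polycomb mutant background and check that only the test flies darken. Transgene heterozygotes might stay unchanged, so homozygotes must be included.

A general claim will take several landing sites with an empty vector at each, and a negative at attP2 alone wouldn't dismiss the element. If we later mutate it, I'll use at least two sites where the intact version scores strongly and believe the changes that repeat. Throughout, I'll limit my claims to adult eye reporter output, because the native wing gene needs its own experiment.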